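Does less product mean less starting material? In one enzyme assay for oxidised glutathione, blood extracts are first shaken with dichloromethane. They then read about half their true value against untreated standards, probably because a little solvent stays dissolved and slows the enzyme.

Or take blood plasma digested with the protease Alcalase. Cleavage is poor at high loadings, and the protein itself seems responsible. Dialyse away the small solutes, however, and cleavage improves at every loading. Both shortfalls invite us to blame the target and overlook its company.

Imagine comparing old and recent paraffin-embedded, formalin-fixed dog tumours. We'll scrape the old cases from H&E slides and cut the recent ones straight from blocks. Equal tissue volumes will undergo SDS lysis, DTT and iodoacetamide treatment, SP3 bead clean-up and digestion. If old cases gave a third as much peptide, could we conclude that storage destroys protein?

Only one group brings extra chemicals into the reactions, and interference would lower its output regardless of age. Like the solvent and plasma solutes, the stain comes along uncounted, and its effect could pass for decay.

In human brain, reducing and alkylating H&E lysate loses up to 80% of peptide yield, probably through eosin, whereas cleaning first gives nearly unstained yields. Suspect that here. Move bead binding, two 70% ethanol washes and an acetonitrile wash ahead of DTT and iodoacetamide. Before interpreting age, test both orders on stained and unstained sections from recent blocks, where early washing should bring the yields together.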